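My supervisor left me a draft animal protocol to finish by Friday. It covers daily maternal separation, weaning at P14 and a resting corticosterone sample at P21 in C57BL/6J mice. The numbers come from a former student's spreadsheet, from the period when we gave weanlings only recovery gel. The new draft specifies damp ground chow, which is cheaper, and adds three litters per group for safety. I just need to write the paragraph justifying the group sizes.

I cannot justify them from that spreadsheet. Gel that is short of protein and vitamins can itself stunt pups and raise corticosterone, so our old effect may partly reflect malnutrition. With chow, I should expect roughly normal weights and hormone levels, and three extra litters cannot reveal an absent rise. The evidence is thin, so I will propose a pilot of several chow-fed separated litters and several normally reared ones, and base our numbers on that. If the difference is near zero, I will suggest stress reactivity or behavior as our outcome.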